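A competition pull-down is meant to show whether a compound stops one protein from catching another on beads. Some inhibitors, called molecular tweezers, stick to the Sepharose beads themselves. They then appear inactive, possibly because less stays in solution or because they tether the partner protein there.

An absorbent is meant to collect salmon skin mucus and give it all back. Yet gauze lowers the measured IgM antibody, and medical wipes lower the immune protein C5, probably by binding them. In both methods, a handling material distorts the result.

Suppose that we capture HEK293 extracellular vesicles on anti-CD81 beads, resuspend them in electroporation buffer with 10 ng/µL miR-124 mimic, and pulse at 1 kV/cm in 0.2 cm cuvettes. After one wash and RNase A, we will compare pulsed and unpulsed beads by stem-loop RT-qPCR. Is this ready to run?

The plan treats a large surface as inert, although its many weak attractions can add up to firm binding.

| Part | Pull-down | Mucus | Vesicles |
|---|---|---|---|
| Solid | Sepharose | Absorbent | Antibody beads |
| Retained | Inhibitor | Protein, probably | Mimic |
| Error | Inhibition missed | Level reads low | Cargo reads high |

We assay the solid, so the error runs opposite to that in mucus. Adsorbed mimic partly survives cleanup in both samples, pushing their ratio toward one and hiding real loading.

The plan needs two changes. The other methods can replace or abandon their solid, but ours can stay if it is blocked first. Incubate the vesicle-coated beads with 25 µg/mL poly(A) RNA for five minutes, leave it in, and only then add mimic. Check that the unpulsed signal falls. Next, compare 0, 1 and 3 kV/cm, expecting the most loading at 3 kV/cm, which requires 600 V.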